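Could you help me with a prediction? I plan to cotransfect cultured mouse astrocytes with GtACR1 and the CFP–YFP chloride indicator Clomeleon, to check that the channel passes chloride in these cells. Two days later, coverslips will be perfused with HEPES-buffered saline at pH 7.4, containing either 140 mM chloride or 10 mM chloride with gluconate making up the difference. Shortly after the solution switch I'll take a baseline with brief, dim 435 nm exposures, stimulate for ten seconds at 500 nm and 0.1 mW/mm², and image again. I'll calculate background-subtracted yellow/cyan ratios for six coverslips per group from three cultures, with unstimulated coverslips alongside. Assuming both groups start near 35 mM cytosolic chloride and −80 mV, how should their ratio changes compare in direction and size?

Let's start with where chloride wants to go. With 35 mM inside, we get a reversal potential of about −36 mV in 140 mM chloride and +33 mV in 10 mM. At −80 mV we are below both, so opening GtACR1 lets chloride out in either bath. Chloride quenches YFP, so losing it raises yellow/cyan.

The driving forces are roughly 44 and 113 mV, but we shouldn't expect flux in that proportion. Both groups draw on the same internal chloride, and a constant-field estimate gives only about 20% more initial efflux in the low-chloride bath. That gap widens as the cells depolarise and lose chloride, because the 140 mM group approaches equilibrium sooner.

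Could the stimulus itself shift the ratio? At 500 nm we excite YFP and barely touch CFP, so bleaching would lower it. However, we deliver only 0.1 J/cm², roughly tens of excitations per molecule, whereas bleaching typically takes ten thousand or more. That suggests a loss well below 1%, against a signal of roughly several percent for a 10 mM chloride drop. The 435 nm light can also open GtACR1, but brief, dim exposures should move little chloride compared with ten seconds of stimulation.

We therefore expect the ratio to rise in both groups relative to their unstimulated controls, with the larger rise in 10 mM chloride. Changes of a few percent to around ten percent are a rough guide, depending on expression and cell volume, and the difference between groups may be modest.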